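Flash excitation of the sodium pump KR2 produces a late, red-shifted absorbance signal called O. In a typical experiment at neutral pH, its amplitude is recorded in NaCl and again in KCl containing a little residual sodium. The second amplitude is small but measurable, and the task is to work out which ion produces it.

Because potassium is weakly pumped, the small signal is approximately

S(K) = B + P,

where B is the background, including residual sodium, and P is potassium's contribution. One measurement cannot separate them. Substituting non-transported N-methyl-D-glucamine (NMG) for potassium at identical sodium, pH and ionic strength gives S(NMG) = B. Therefore,

P ≈ S(K) − S(NMG).

Each signal reflects how much O accumulates and how it absorbs, which can change independently of transport. Missing O therefore cannot prove proton pumping. Findings vary among laboratories, so verify P by titrating potassium at fixed sodium.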